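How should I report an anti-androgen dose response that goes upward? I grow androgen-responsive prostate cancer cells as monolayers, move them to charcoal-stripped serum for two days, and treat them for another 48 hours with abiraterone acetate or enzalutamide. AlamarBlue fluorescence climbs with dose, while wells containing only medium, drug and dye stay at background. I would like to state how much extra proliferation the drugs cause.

You may have no extra proliferation at all. Fluorescence is cell number multiplied by dye reduction per cell, and under these conditions both drugs appear to increase the second term. Expect a signal above vehicle while DNA and ATP stay flat or fall slightly. Your clean blanks show only that the drugs do not reduce the dye on their own. They cannot reveal an effect that requires cells, and a standard curve of untreated cells cannot reveal one that requires drug.

The essential change is to make DNA content or direct counts your measure of cell number. Then check the dye separately for each drug and culture format.

1. Titrate cell number and incubation time to find the linear range, starting with 3% reagent for two hours in monolayers, or three hours in spheroids.
2. Run vehicle in both complete and stripped serum. Compare the drugs with the stripped-serum vehicle, because stripping alone lowers fluorescence, DNA and ATP.
3. Keep your cell-free wells containing drug and dye.
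4. Measure resazurin, DNA and ATP in matched wells at every dose, and inspect the cells under the microscope.
5. Subtract blanks, express each readout as a fraction of vehicle, and calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.
6. If R stays above one across independent experiments, report increased reducing activity per unit DNA. Claim proliferation only if DNA or counts rise, and use a dedicated assay for any claim of death.

The evidence for this effect comes from one laboratory and very few cell lines, so estimate its size from your own pilot. Cytoplasmic reductases are a possible cause, but that is unproven and should not be stated as the mechanism.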